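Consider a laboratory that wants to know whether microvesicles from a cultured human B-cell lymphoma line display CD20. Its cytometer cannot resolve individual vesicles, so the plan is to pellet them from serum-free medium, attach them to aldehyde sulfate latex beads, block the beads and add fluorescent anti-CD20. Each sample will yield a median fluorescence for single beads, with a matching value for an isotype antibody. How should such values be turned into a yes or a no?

The usual calculation subtracts the isotype value and calls the remainder CD20, but vesicle-coated beads can leave a remainder without the antigen. CD19 and CD90 antibodies, for instance, each stain both B-cell and stromal particles.

To find a better comparison, write the reading as a sum:

F = B + N + S

B is the signal from antibody-treated beads without vesicles, N is the extra off-target signal that comes with the preparation, and S is recognition of CD20. N probably reflects antibody adhering to the vesicles themselves.

1. Empty beads supply B alone, and an isotype supplies the background of a different antibody. Neither isolates S.

2. Vesicles from CD20-negative cells have S = 0, so with anti-CD20 they supply B + N. This is the essential measurement. Prepare them identically, and match vesicle amount and antibody concentration.

3. N varies with the source and can be near zero for some. Use at least two negative cell types, and compare against the brightest.

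4. Add an isotype, antibody alone and a known positive, such as CD41 on platelet particles.

5. Check B for each antibody on blocked, empty beads, as blocking sometimes fails. With small vesicles, glycine plus 5% bovine serum albumin can keep it low. If these beads are clean, keep the planned order.

6. If B stays high, try staining first. Incubate 15 µg of vesicle protein (60 µg for the platelet control) in 100 µl PBS with 10 µl of titrated antibody for 15 minutes. Wash at 20,000 × g for one hour at 4°C and resuspend in 1 ml PBS. Add 1 µl of 4 µm aldehyde sulfate beads, agitate gently overnight at 4°C, and wash at 300 × g for 10 minutes. N survives this order, so take the negatives and antibody alone through every step.

Call the lymphoma vesicles CD20-positive only if their F reproducibly exceeds that of the brightest negative. Otherwise, report that no specific staining was detected.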